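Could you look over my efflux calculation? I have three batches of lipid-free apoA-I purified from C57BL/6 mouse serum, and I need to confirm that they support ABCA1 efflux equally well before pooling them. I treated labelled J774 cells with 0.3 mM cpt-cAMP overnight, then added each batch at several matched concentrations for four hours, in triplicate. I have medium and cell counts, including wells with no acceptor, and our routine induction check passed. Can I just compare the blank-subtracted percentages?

Yes, you can. That reading becomes misleading when the acceptor is apoB-depleted mouse serum. Its mature HDL draws cholesterol out by other routes, leaving perhaps 1 percentage point (0-2) of a 10-12% total to ABCA1, far less than experience with human serum would suggest.

Your wells contain lipid-free apoA-I, so that HDL background is absent. The protein takes up cholesterol chiefly through ABCA1, whether it came from a mouse or a person, and you have already confirmed induction. I would finish the analysis as you intended.

1. Convert each well to percent efflux using 100 × medium counts / (medium + cell counts).
2. Subtract the mean of the cAMP-treated wells that had no acceptor.
3. Plot the mean and standard deviation against protein concentration for each batch.
4. Compare the curves, paying most attention to concentrations below the plateau, where a weaker preparation shows up most clearly.

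You can read these values as predominantly ABCA1-mediated. If the batches agree within your usual assay tolerance, go ahead and pool them.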